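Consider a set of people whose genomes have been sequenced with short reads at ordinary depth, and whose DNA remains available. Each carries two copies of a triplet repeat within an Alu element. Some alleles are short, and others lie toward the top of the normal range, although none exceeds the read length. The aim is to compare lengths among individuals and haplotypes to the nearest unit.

Shotgun reads land approximately at random. Total depth C gives each chromosome C/2, and the usable share is (R − L − 2F)/R, where R is read length, L includes the repeat and adjoining homopolymers, and F is each required flank. Their product, m, is the expected spanning count. Under Poisson sampling, the chance of none is exp(−m).

Taking C = 40, R = 150, L = 115 and F = 10 gives m = 2. About one such allele in seven has no spanning read, before any Alu mapping losses. This probably helps explain why standard calls can differ from amplicon results in most longer-allele carriers, although rates depend on the locus.

An unseen allele mimics homozygosity, so everyone needs remeasuring. Retain short reads for SNP haplotyping, amplify from unique flanks, and obtain a few thousand long reads per person. Apply a long-read repeat caller with constant boundaries, checking reads against gel bands and haplotypes.

Finally, an observed count equals truth plus bias plus noise. Averaging shrinks only noise. Hold the basecalling model constant, and estimate bias by independently sizing a subset before claiming exactness.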